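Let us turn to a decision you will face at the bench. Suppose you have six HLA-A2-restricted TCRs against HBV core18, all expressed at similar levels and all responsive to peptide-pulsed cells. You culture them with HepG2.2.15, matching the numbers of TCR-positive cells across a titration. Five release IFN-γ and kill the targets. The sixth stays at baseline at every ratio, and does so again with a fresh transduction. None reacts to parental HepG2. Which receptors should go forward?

Take the five forward and let the sixth go.

Ask yourselves when silence on an antigen-positive line would be misleading. That happens when the line displays too little of the particular epitope, perhaps because it makes little antigen or handles it differently from other cells. Every receptor against that epitope can then look useless. Envelope S172 on this very line can behave that way, and there you would want more antigen and an unrelated cell background before judging anything.

Now look at who responded in our example. Five receptors against the same peptide, on the same HLA molecule, recognized these cells and spared the parental line. The cells plainly present core18. The sixth receptor had a fair test, with comparable expression and effector numbers, and it failed. Building more target lines to rescue it would not change your choice.

So carry on as normal. Rank the five by function, including their activity in purified, transduced CD4 cells, which tells you who can manage without CD8. Then confirm the best on infected liver cells.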